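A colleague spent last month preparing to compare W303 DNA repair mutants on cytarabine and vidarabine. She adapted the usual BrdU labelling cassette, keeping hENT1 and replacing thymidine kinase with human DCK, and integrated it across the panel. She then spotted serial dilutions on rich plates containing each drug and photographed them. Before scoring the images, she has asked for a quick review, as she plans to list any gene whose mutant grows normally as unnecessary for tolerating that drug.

Normal growth on these vidarabine plates would not support that conclusion. Yeast's main obstacle with arabinosyl nucleosides is converting them to monophosphates, and DCK is much better at this with cytarabine than with vidarabine. A vulnerable mutant could look healthy because it made little active drug. How far her cassette falls short has not been established, but she can check by plating it beside the following design.

She should replace hENT1 with human adenosine kinase (ADK) and retain DCK. Together, these enzymes sensitise W303 to both compounds without a foreign transporter, provided the assay uses defined medium with no thiamine, adenine, uracil or leucine. That means giving up the rich plates and correcting any remaining ade2, ura3 or leu2 defects.

Next, she should try doses around 10–20 μM on the rebuilt parent, a kinase-free strain and a rebuilt Pol δ proofreading mutant, settling where only the last is inhibited. She can then follow threefold dilutions of the panel for five days, with blots confirming similar levels of both kinases.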